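A procedure that sets up an experiment can impair the ability being tested. Muscle precursors given DNA with a polymer while in suspension often stay rounded and make few fibres, possibly from the stress of detachment and concentrated reagent. Treated as an attached sheet, they fuse better. The apparent incapacity comes from the method.

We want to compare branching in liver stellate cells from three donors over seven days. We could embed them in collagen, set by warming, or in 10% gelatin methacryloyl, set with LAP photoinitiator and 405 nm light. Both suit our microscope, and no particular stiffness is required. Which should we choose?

The second route exposes cells to reactive chemistry just before they must perform, and injured cells perform badly.

| Role | Muscle | Liver |
|---|---|---|
| Preparation | Suspension with polymer | Light curing |
| Ability at risk | Fusion | Branching |
| False verdict | Poorly fusing line | Quiescent donor cells |

Choose collagen. LAP with light can kill pancreatic stellate cells at ordinarily mild doses, probably through radicals, so their liver relatives are suspect too.

If gelatin methacryloyl becomes necessary, pilot two hours in 5 mM N-acetylcysteine, followed by three PBS washes before harvest. With pancreatic cells, this improves survival, permits gelation and allows networks within a week. Test it in liver cells by live/dead staining of gels made with and without pretreatment.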